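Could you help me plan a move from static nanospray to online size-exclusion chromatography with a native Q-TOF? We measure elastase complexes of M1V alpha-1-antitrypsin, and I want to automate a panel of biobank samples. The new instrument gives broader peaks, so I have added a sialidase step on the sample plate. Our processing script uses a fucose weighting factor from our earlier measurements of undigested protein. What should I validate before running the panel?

Validate the sialidase step first, because it changes the binding you are measuring, whichever instrument follows it. Your weighting factor will overestimate complex formation by the fucosylated form. Although the enzyme spares core fucose, the benefit disappears with the sialic acids, apparently because fucose only helps orient those terminal sugars. For desialylated M1V, start with a factor of one.

Next, prepare a pooled M1V sample with and without sialidase, and react both with the same substoichiometric amount of elastase. Use nanospray for this comparison if the Q-TOF cannot resolve undigested material, and run the digested portion on both systems.

Integrate each glycoform across its elution peak, and divide complex by free intensity. Then divide each monofucosylated result by that of its partner 146 Da lighter. Adopt a common reference if this quotient and its uncertainty, from at least three independent preparations, sit within your tolerance around one. A higher value calls for checking incomplete digestion and adduct overlap.

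Finally, validate other variants separately, and keep the old factor for undigested M1V only.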